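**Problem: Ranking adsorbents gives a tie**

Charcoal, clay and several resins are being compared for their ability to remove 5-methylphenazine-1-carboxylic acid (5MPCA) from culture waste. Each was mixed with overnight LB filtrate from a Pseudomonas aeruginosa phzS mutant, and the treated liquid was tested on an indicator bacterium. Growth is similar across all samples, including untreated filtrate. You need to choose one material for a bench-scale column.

**Likely cause:** There may have been almost no 5MPCA to remove. Loss of PhzS does not reliably enrich it in spent medium, although laboratories disagree.

**Check:** Examine your starting liquid by positive-mode LC-MS in 50% methanol for m/z 239.0815 (±10 ppm).

**Remedy if it is missing:**

1. Change to E. coli K-12 whose plasmid constitutively expresses phzA-G, phzM and a phzS allele frameshifted at nucleotide 998. This is the essential correction.
2. Culture it overnight in LB, shaking at 30 °C. Protect yield by maintaining selection, and use an indicator that tolerates the antibiotic.
3. Centrifuge (7,000 × g, five minutes), filter (0.22 µm) and repeat the mass check.
4. Repeat the adsorption, processing empty-vector, phzA-G-only and intact-pathway filtrates in parallel.
5. Supplement all samples with 5 mM dithiothreitol just before testing to heighten activity, having confirmed that the indicator tolerates it.
6. Assay aerated twofold dilutions, beginning at full strength.

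Rank materials only once untreated filtrate clearly inhibits growth. The bioassay reflects 5MPCA and its red derivatives together, so confirm removal by LC-MS.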